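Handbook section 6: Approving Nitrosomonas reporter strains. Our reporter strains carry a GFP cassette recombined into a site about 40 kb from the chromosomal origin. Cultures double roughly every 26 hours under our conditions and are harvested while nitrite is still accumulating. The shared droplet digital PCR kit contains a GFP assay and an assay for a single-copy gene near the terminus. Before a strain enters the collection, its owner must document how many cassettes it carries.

A quick GFP/terminus ratio could condemn a correct strain as carrying a duplication or leftover plasmid. Partly replicated chromosomes contain extra origin-proximal DNA, so one cassette can read around 1.5. The bias depends on replication time divided by doubling time, and that fraction can stay large in a slow grower.

1. Choose a single-copy reference within 10 kb of the cassette. This matters most, because adjacent loci are copied almost together. Keep it outside the homology arms and make sure it is absent from the vector, or retained vector would raise both counts.

2. Harvest replicate wild-type cultures at the same growth stage as the candidate, so that their replication states are comparable. Do not rely on aging the cultures, since old cells may still hold unfinished chromosomes.

3. Duplex GFP with the neighbor. Calculate λ = −ln(negative droplets/total droplets) for each channel, which allows for droplets holding several templates. Report λ_GFP/λ_neighbor.

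4. Measure the native insertion site against the neighbor in wild type. These replicates define your acceptance range. Provisionally expect 1.0–1.2, with wider scatter when DNA is scarce.

5. Measure neighbor/terminus in both strains. The size of the bias is not well established across species, and a calculation using another organism's fork speed can badly underestimate it.

6. If you also report GFP/terminus, divide it by neighbor/terminus from the same extract. A standing correction factor is unsafe because the bias may vary between harvests.

7. Read the ratios together. GFP/neighbor within the baseline range, with similarly elevated neighbor/terminus in both strains, supports one cassette. If GFP/neighbor is reproducibly higher, test for backbone and additional insertions, because position cannot explain that excess.

8. Confirm the locus by sequencing or by PCR across its full length, since a count does not establish structure.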